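Skimming the work on graphite coating, I'd have guessed that slower flow always gives thicker film, since the diazonium and iodide streams have longer to react. In fact, thickness peaks and then falls. The probable reason is that iodine, a by-product, gathers and mops up the radicals needed for growth.

My other reading concerned breast cancer cells, whose response to estradiol fades in days-old medium. It looks like saturation by background estrogen, but more likely their secretions are piling up, and fresh medium daily strengthens the response. In both cases, something made along the way seems to take charge because it stays around.

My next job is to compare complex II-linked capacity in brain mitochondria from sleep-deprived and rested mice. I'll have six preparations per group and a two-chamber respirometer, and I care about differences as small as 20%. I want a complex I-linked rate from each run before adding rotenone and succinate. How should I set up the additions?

My chamber won't be flushed either, so I should ask what the first stage leaves for the second. In place of iodine or secretions I probably have oxaloacetate, which strongly inhibits succinate dehydrogenase. The analogies can't tell me which substrates are safe. That is a particular fact about brain mitochondria: starting with α-ketoglutarate gives succinate rates at least 40% below starting with glutamate, and can erase a difference of the size I want.

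So I can't count on rotenone to wipe the slate clean. Nor can I borrow faster flow or daily feeding, but glutamate should remove oxaloacetate through aspartate aminotransferase. I'll begin with 10 mM glutamate and 2 mM malate, leave out α-ketoglutarate, and add 2 mM ADP and 10 mM pyruvate. Then come about 1.5 µM rotenone and 10 mM succinate. I'll confirm the comparison in a second glutamate-containing run, with succinate added before rotenone.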